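How often is a finding made by the method? I've been reading about RNA sequencing libraries in which the primer's own sequence turns up among the reads. Possibly the copying enzyme runs to the primer's end and switches templates, giving a byproduct all the features of a real tag.

Then there are peptides fused to a binding protein for crystallography. A kinase supplied to phosphorylate the peptide probably phosphorylates the linker as well, and in a blurry map the bound linker passes for the peptide. The mechanisms differ, but in both cases something active oversteps, and its handiwork passes inspection.

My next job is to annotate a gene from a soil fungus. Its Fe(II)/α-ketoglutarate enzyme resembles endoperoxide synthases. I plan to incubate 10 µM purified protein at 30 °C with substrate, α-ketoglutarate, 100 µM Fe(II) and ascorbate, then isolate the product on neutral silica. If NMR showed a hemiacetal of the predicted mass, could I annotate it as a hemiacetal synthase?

The active thing here is iron beyond what my protein can hold, and the inspection is NMR, which describes only what survives. Free Fe(II), maintained by ascorbate, probably rearranges endoperoxides into just such isomers. That rests on little direct evidence, but I could have the structure right and the annotation wrong.

I couldn't conclude it, then. I'll first assay with no added iron, depending on metal retained through a chelator-free purification, and keep the 100 µM reaction as a side comparison, quenching neither with acid. If the hemiacetal replaces a different peak of equal mass, I'll isolate that other compound. Treating a little with Fe(II) and ascorbate, without enzyme, should give the hemiacetal if iron is responsible.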